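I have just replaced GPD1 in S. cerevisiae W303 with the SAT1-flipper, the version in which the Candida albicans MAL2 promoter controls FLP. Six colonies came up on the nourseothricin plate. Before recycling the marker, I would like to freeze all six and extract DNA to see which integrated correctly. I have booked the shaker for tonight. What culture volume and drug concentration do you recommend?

Cancel the shaker and grow these clones on plates. With this cassette integrated, S. cerevisiae grows poorly in nourseothricin broth, so a correct clone could look like a false positive. The promoter leaks even on glucose, and ongoing excision is the likely, though untested, cause. Leaving out the drug would let cells without the marker accumulate.

1. Streak all six and the parent on YPD agar with 10 or 75 µg/mL nourseothricin. Use a dose that stops the parent while the clones thrive.
2. After two to three days at 28–30 °C, spread one colony of each over about 2 × 2 cm of fresh selective agar.
3. One to two days later, scrape cells into 15% glycerol for −80 °C storage and into water for DNA extraction.
4. Amplify both junctions, and use flanking primers to look for the shorter product left by excision.

Revive the stocks on selective agar too. Nobody has reported how large the growth defect in broth is, so do not count on a bigger flask to compensate.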